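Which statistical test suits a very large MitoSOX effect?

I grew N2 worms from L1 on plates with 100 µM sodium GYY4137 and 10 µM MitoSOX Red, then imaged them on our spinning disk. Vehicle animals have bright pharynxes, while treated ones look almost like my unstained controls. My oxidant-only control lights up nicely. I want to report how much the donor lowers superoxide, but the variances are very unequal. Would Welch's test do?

Best answer: Repeat the experiment with donor and dye on different plates before running any test. GYY4137 can quench MitoSOX in the agar, leaving little working probe for the worms. Neither of your controls would catch that, since neither combines the two reagents.

The evidence is only qualitative, so check your own setup without worms. Make seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, keeping your usual mixing order and timing. Compare color and fluorescence. Unoxidized dye is dim, so also read those mixtures in buffer with xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Anything below one beyond replicate scatter makes co-exposure unreliable.

For the repeat, treat without dye, wash three times in M9, and stain briefly in the dark on donor-free 10 µM MitoSOX plates. Allow an hour on plain seeded plates, then image at fixed settings. Pilot this, as it isn't validated. If a decrease remains, check membrane potential and confirm it with a genetically encoded mitochondrial redox sensor.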